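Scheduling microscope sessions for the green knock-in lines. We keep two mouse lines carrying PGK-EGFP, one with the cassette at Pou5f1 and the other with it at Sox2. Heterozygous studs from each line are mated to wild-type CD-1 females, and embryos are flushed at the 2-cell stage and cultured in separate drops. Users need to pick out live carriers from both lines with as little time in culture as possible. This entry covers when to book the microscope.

Book each line according to when its host gene becomes strongly transcribed by the embryo. Although PGK is called constitutive, its onset can follow the insertion locus.

1. Try Pou5f1 embryos as morulae, because their signal rises around the 8-cell stage.
2. Book Sox2 embryos for about embryonic day 4.5, because carriers stay dim until the blastocyst stage and would pass for wild type earlier.
3. Confirm that about half glow, and genotype a first batch, because this timing rests on limited evidence and cassette brightness may also matter.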